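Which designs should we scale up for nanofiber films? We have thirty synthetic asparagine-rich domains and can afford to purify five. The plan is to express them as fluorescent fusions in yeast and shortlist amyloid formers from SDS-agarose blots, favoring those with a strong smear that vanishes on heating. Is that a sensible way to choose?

A smear forms when polymers of assorted lengths both survive sample preparation and get into the gel. Your shortlist therefore depends on how you treat the samples. Amyloid-forming YFP fusions of Ogataea methanolica Sup35 in baker's yeast would fail your rule. Their polymers partly persist through boiling, and those of the N domain, apparently oversized until heated, give no unheated smear. Should any of your designs act that way, you would discard a useful fiber former.

Make paired samples of every lysate in SDS loading buffer, with 7 minutes of boiling for one and 7 minutes at room temperature for the other. The unheated sample catches polymers that heat would erase. Add a known heat-sensitive amyloid and make sure it collapses, but don't ask that of the designs.

Any design that smears in either lane goes to microscopy. Look for assemblies that stain in 30 μM thioflavin T after 20 minutes and remain after 10 minutes in 10% 1,6-hexanediol with a permeabilizer. Require both, since nonamyloid condensates can resist hexanediol. Pick your five from the designs that pass, whichever lane revealed them.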